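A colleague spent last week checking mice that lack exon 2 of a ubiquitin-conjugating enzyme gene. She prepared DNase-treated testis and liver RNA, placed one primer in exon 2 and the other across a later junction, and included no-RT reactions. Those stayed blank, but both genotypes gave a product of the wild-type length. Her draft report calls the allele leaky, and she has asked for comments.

The gel does not yet support that conclusion. Her controls show that the template was RNA, but they cannot show which locus produced it. A spliced mRNA reinserted elsewhere in the genome, called a retrocopy, could carry both exon 2 and the later junction. Its transcript would give this band in a complete knockout. Mouse Rap1a behaves this way, although one gene cannot tell us how likely it is here.

She should begin by searching the genome with her spliced sequence for intronless matches, including other genes' introns and alternative assemblies. Running her primers on genomic DNA offers a quick additional check, as a cDNA-sized product suggests a copy.

Next she should align any matches and digest both genotypes' products with an enzyme that cuts only the parent, running undigested samples and a pure parental digest alongside. If only wild types yield fragments, the intact transcript is gone from the mutants. Sequencing several clones of the mutant band will identify its sources. Only parental sequence would justify investigating incomplete deletion, along with contamination and misgenotyping.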